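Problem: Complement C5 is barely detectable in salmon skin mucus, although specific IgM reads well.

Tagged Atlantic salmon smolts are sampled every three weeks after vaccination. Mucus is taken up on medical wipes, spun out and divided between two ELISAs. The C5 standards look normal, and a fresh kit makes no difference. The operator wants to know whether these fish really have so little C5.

Likely cause: The wipes may be holding it back. Absorbents retain proteins selectively, so a good IgM signal says nothing about C5. Wipes tend to preserve specific IgM and lose C5, gauze does the opposite, and cotton loses both. Treating every fish identically may keep groups in order, but concentrations still read low and weak samples can vanish.

To check:

1. Scrape mucus from about twenty spare salmon.
2. Divide each sample into 300 µL aliquots, one per candidate material and one control.
3. Load them into 0.45 µm centrifugal filters holding comparable amounts of absorbent. The control filter holds none.
4. Spin for ten minutes at 13,000 × g and 4°C.
5. Assay both proteins, keeping matched aliquots on one plate, and read concentrations from a standard or reference dilution curve.
6. Calculate percentage recovery as 100 × absorbent concentration / control concentration.

To fix: Give each protein the material with high, consistent recovery in both weak and strong samples. Keep a single material only if it passes for both. Wipes for IgM and gauze for C5 are just a starting point, because the evidence covers few products and gives no correction factor for old readings. Gauze is also unproven on live fish, so confirm that each choice yields enough liquid without harming skin.

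Lay separate 2.5 × 7 cm pieces on untouched skin until wet, about fifteen seconds. Keep each material's body position fixed, since IgM can read higher near the tail. Put each piece in its own filter tube on ice and spin within two hours. Never pool materials. Label filtrates by analyte and store them at −80°C.

Check that IgM at a 1:2 dilution exceeds the negative control by three standard deviations, and consider an amplified ELISA otherwise. Serum is a poor stand-in for either protein. Retest recovery whenever the brand, species or target changes.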